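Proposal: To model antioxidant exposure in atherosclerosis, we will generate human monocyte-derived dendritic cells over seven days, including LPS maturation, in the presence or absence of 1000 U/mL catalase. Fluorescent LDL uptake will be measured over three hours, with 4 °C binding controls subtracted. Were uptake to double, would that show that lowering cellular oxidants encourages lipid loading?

Review: Readers will wonder about LDL merely stuck to the surface, but the cold controls account for that.

The weaker link is equating prolonged exposure to a scavenger with a depleted cell. Living systems often counter a persistent disturbance, and nothing guarantees that they stop at baseline.

Here the disturbance is peroxide removal from the medium, and the cells probably answer by producing more oxidant. You could end up warning that oxidant suppression promotes lipid loading when it would actually curb it.

Doubled uptake is plausible, but expect it to come with an intracellular oxidant signal about 60% above control, even with medium peroxide down by a third. Document both in the same cultures, using CellROX for cells and Amplex UltraRed with peroxidase for supernatants. Include a first-day sample, as uptake can change quickly. Add vehicle and MitoQ groups to both arms, at about 20 nM, verifying viability and a reduced signal. MitoQ should counteract the extra uptake, and if it does, conclude that raised intracellular oxidants contribute to the loading.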